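A nitric oxide donor is meant to reveal what that messenger does to a neuron. Yet a dose that depolarizes isolated snail neurons can do almost nothing in an intact nerve cluster, which makes its own nitric oxide, probably enough to saturate them. Inhibiting that production restores the response.

We remind users that an addition reveals only whatever response the surroundings have left available. Consider this typical request.

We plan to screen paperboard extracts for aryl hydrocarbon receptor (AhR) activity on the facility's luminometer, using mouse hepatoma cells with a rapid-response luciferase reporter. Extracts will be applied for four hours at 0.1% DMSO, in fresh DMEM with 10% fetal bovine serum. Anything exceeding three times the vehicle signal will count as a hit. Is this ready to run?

Every hit here is defined against cells bathed in a complex mixture, and if that mixture stimulates the pathway, all the ratios shrink. The extract corresponds to the donor, and the medium to the surrounding nerve tissue. Active packaging could therefore pass as clean. You have no synthesis to inhibit, though, because you can simply change the bath.

In human HepG2 reporters, even dark-stored DMEM can give roughly 200–300 times the signal of phosphate-buffered saline (PBS), and fetal serum suppresses this erratically. For your mouse line, that is a suspicion to test before booking. On several days, compare vehicle wells in your medium, PBS and pure adult human serum, with and without the antagonist CH-223191 at 10 µM. Run the four-hour screen in a fluid whose signal is low, steady and barely reduced by antagonist, provided that the cells stay attached. Retest leading extracts in both PBS and human serum, because their order may reverse.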